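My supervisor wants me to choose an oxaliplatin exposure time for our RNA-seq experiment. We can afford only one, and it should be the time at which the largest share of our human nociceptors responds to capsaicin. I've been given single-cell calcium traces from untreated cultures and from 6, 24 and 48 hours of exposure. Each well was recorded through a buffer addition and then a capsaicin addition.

A quick ranking could send the wrong time point for sequencing. Strongly sensitized neurons may respond to buffer alone, lifting a buffer-based cutoff until real capsaicin responders disappear beneath it.

Before ranking, I'll fix one ceiling, C, above pooled untreated buffer noise and below clear capsaicin signals. Using baseline-subtracted peaks, I'll score capsaicin against each well's buffer mean + 3 SD or C, whichever is smaller. I'll also tally buffer peaks above C separately at each time, so I can see where mechanical sensitivity may be contributing to the count.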